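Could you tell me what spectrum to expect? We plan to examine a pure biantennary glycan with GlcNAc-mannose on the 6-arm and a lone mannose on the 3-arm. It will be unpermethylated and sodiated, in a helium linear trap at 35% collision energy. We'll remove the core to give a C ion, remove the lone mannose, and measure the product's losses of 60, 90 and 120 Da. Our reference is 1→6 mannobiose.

Your sample and reference reach the same linkage by different histories: one has just lost a branch, and the other never had one. An empirical fingerprint is established for material made in a particular way, and a matching structure on paper doesn't guarantee that it transfers.

Here it doesn't, though the reason is unknown. Mannobiose should give the three losses at about 5:3.5:1. A branching mannose whose 3-arm was removed last gives about 4:6:1, so expect the 90 Da loss to lead. Since that loss also marks 1→3 linkages, you could take your pure compound for the wrong isomer or a mixture.

Use 4:6:1 as your expectation, allowing 5 to 7 for the middle figure. Call 1→3 only if the 90 Da loss is at least five times each of the others. The route difference rests on one standard and one instrument, so check it on yours. Return to the intact glycan, remove the lone mannose first and the core last, and the pattern should move to about 5:3.5:1.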